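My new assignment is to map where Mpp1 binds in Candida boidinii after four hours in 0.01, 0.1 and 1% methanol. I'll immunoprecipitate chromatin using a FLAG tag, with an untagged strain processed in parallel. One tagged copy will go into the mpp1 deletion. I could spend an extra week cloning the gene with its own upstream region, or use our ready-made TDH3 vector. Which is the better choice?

Antibody background is the familiar hazard, and the untagged strain will reveal it.

The real difference between the options is what sets the protein's abundance at harvest. Replacing a regulated promoter removes the rise that normally follows a stimulus. Cells may start well stocked and yet, hours later, hold much less protein than they should.

Occupancy depends on abundance, and I'll be harvesting well after the shift. By then native MPP1 would be strongly induced, while Mpp1 made from TDH3 on glucose would be dwindling. I could miss weaker binding sites, and mistake an artificial pattern across the three concentrations for normal regulation.

The extra week is worth spending. In this yeast, a single TDH3-driven copy cannot stand in for the native gene: targets are poorly expressed and the cells do not grow on methanol. Three copies bring slow growth with persistent formaldehyde, and still less transcript than the induced native promoter gives. Even in Komagataella phaffii, where two copies restore growth, the concentration response stays abnormal.

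I'll use the native promoter and verify that there is exactly one copy, since an extra one can lower target transcripts in C. boidinii. To confirm the dosage, I'll compare MPP1, alcohol oxidase and DAS transcripts with wild type before induction and hourly to four hours. I'll prepare chromatin once growth and formaldehyde clearance match as well.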